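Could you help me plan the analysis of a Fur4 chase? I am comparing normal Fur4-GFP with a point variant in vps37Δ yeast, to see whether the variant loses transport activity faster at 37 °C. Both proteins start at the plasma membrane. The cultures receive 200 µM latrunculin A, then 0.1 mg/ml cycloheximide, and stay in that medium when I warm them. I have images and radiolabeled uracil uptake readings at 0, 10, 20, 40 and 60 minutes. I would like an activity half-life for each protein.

An ordinary cycloheximide chase analysis will do. The drug misleads when the answer depends on internalized Fur4 coming back to the surface, because it blocks that return in vps37Δ cells. Your permease starts at the surface, and latrunculin A stops the actin-dependent endocytosis that would take it inside. There is therefore no return traffic for cycloheximide to hide, and you can keep it in the medium.

1. Subtract background counts, and express each reading as a percentage of that culture's starting uptake.
2. Look through the images to confirm that the rim signal persists, as expected with endocytosis stopped.
3. Plot the natural logarithm of the percentage against time. If the points follow a line, take k as the negative of its slope and calculate the half-life as ln(2)/k.
4. Fit independent cultures separately, and compare the two proteins using the spread among those fits.

If activity never falls by half, report a half-life longer than 60 minutes. A reproducibly shorter value for the variant means that it loses function faster at the membrane under these conditions.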